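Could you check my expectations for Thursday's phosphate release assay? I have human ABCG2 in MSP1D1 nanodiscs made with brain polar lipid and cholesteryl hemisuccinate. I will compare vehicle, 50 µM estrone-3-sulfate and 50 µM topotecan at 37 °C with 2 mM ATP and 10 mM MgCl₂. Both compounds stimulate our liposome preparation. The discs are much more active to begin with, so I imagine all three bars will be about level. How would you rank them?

Expect estrone-3-sulfate highest, vehicle next and topotecan lowest. Level bars would assume that the discs have reached top speed, yet estrone-3-sulfate can push them further. Topotecan is larger and probably delays closure of the nucleotide-binding domains. Its cycle outruns the sluggish empty transporter in liposomes but trails the fast empty transporter in discs, so its effect changes sign.

Add a Ko143 inhibitor control, run a dilution series of each substrate, and compare absolute rates with your liposomes. Confirm the order in a second reconstitution, since this pattern has had little independent replication.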